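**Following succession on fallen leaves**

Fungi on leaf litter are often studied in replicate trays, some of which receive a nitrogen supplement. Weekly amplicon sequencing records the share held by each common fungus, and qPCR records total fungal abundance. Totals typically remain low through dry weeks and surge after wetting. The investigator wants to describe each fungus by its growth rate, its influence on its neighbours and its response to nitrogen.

Such proportions arise by dividing out total load, which a log-ratio Lotka-Volterra model then assumes constant. Although load multiplies only interactions, ignoring large swings damages growth estimates most, possibly because the intercept absorbs the error. Agreement with an absolute fit can vanish for growth while remaining fair for interactions and strongest for perturbations.

Therefore, calculate Var(N/mean N) from the totals N. At values approaching or exceeding 1, leave relative growth rates uninterpreted. This guideline rests on limited gut data. Verify it for litter by correlating relative and reference-subtracted absolute ridge coefficients, class by class.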